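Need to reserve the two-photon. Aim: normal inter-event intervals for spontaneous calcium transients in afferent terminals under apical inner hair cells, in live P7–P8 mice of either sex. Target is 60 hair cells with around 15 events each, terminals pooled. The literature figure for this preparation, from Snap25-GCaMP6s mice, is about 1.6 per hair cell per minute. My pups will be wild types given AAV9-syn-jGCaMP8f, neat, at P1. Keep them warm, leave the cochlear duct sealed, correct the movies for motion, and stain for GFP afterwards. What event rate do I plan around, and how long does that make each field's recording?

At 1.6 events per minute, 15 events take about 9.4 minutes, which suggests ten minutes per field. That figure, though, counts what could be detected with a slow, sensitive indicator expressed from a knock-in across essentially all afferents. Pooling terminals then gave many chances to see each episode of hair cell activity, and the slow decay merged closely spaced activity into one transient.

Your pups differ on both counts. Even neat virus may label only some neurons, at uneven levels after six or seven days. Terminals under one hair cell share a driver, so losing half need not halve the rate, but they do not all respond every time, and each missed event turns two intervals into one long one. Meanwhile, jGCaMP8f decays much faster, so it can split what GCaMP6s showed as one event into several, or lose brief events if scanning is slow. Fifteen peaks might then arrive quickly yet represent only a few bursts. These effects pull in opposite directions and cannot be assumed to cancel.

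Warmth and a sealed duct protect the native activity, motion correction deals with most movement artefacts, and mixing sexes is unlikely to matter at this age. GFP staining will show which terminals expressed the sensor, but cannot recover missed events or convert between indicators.

Nor will it show whether a labelled terminal was bright enough while alive. A structure that small yields few photons, so with little sensor in it, weak transients could sink into the noise. If that applied across the field, even hair cells with many labelled terminals would show falsely long intervals, and extra minutes would not correct them.

Whether a week of expression is enough cannot be calculated from your plan. The experimental evidence, which is limited, is that this vector given neat to newborns can yield around tenfold fewer detected transients in these terminals than transgenic GCaMP6. Low expression may be why, but that is unproven. The way to find out here would be to record a few injected and transgenic pups under the same conditions and compare their rates.

Since even that check needs the transgenic line, and your aim is normal intervals, run the survey in Snap25-GCaMP6s pups and drop the injections. Plan around 1.6 events per hair cell per minute, and reserve fifteen minutes of usable recording per field, so that cells managing only one event a minute still give about fifteen.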